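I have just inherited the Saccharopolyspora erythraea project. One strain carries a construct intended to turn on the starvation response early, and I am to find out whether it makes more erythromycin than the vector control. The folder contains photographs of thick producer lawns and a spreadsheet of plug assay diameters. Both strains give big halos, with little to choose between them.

These halos form as antibiotic diffuses from a plug, and their width tracks only the logarithm of concentration. The plugs came from crowded lawns, where my control probably starved and began producing anyway. That could hide the construct's effect.

I'll compare the strains at about 10³ viable spores per plate, keeping agar volume fixed. Experience in Streptomyces is mixed between labs, and this is another genus, so I'll add 10⁴ and 10⁵ plates to check where my control stays quiet. I won't call the construct ineffective without comparing extracts by LC-MS.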